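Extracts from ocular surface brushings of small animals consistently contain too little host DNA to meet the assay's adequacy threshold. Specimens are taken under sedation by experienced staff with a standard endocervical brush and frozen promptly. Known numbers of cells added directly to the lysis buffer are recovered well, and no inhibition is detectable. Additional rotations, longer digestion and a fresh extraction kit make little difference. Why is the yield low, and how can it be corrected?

Most likely the brush itself is the problem. Stiff bristles help detach cells, but yield also depends on reaching the mucosa, holding the cells and releasing them, so a small, soft flocked swab can recover several times more DNA from a cat's conjunctiva. An endocervical brush probably rides on the lid margins of a small eye, so extra rotations collect little more. Your controls largely clear the extraction and PCR, but they bypass both collection and release from the brush.

Switch to a minitip nylon flocked swab, keeping a dental microbrush for eyes too small for it. Apply topical anaesthetic, blot excess fluid, evert the lower lid and roll the tip firmly along the palpebral conjunctiva and fornix for about ten seconds, avoiding the cornea. Sample before applying any lubricant for sedation, since ointment coats the tip.

Cells may also be collected but stay on the brush, whose large head may stand above the buffer and trap lysate. Put the tip straight into enough lysis buffer to cover it, usually 200 to 400 µl for a minitip, and vortex for 30 seconds. Digest with proteinase K at 56 °C with the tip still in, then centrifuge it in a spin basket and extract all the liquid. Eluting in 30 to 50 µl also helps.

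To tell these apart, put a known number of cells from the same species on a clean brush, freeze and process it as usual, and compare it with cells added directly to buffer. Poor recovery means a release problem, while good recovery points to collection, which you can confirm by rolling a fresh brushing onto a slide and staining it. The swab's advantage may differ in other species or inflamed eyes, so compare the old and new devices on randomly assigned opposite eyes of six to ten animals, judging by the host Ct difference within each animal. Use uninflamed eyes first, since inflammatory cells add host DNA.

If yields remain low, pool two swabs per eye or try impression cytology with a small membrane. Check where the threshold came from, too, because one set for cervical or human specimens may be unattainable from so small a surface. Lower it only after showing that the target is still reliably detected at that cell input.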